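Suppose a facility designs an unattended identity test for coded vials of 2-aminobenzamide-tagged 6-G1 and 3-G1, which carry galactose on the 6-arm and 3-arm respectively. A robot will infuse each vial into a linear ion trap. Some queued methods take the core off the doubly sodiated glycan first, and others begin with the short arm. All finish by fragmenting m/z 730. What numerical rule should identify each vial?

Start from what is measured. The selected C-type ion holds the long arm on the branching mannose. Cross-ring losses of 60, 90 and 120 Da produce m/z 670, 640 and 610. Call their intensities A, B and C, and define R = B/A.

For 6-G1 with the core removed last, A:B:C is about 5:3.5:1, so R ≈ 0.7. With the short arm removed last, it is about 4:6:1, so R ≈ 1.5. A 1→3 linkage gives R ≥ 5.

Two things follow. First, the tallest-peak rule, R > 1, cannot separate the isomers, because pure 6-G1 falls on either side of it. Second, blending the isomers also lifts R above 0.7, so a value of 1.5 cannot demonstrate a blend without regard to route.

The test should therefore run both orders on every vial. Accept 3-G1 when B ≥ 5A and B ≥ 5C in both. Accept 6-G1 when each order gives its expected 1→6 pattern. Hold other vials unassigned for an equal-mass fragment search and calibration against known isomers.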